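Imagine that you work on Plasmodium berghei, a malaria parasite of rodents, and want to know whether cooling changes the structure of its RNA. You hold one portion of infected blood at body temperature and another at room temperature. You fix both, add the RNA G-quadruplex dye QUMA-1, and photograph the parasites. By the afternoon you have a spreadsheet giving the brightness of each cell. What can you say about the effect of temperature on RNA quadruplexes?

First digest the DNA on one slide and the RNA on another, and see which treatment takes the light away. Until you have done that, your spreadsheet describes only dye fluorescence.

Why bother, when the dye prefers RNA in human cells? In fixed P. falciparum, much of its signal appears in the nucleus and disappears with DNase, while RNase removes only some. One unproven explanation is that guanine-rich telomeres outshine the few quadruplexes in a guanine-poor transcriptome. The evidence is slight, and we cannot assume that P. berghei behaves identically. But it too is tiny and A/T-rich, so counting all its fluorescence as RNA risks a large overestimate.

Here is how you check. For each temperature, prepare five fixed, permeabilised slides. The first gets DNase at about 0.12 units per microlitre. The second gets RNases A and T1, the third gets all the enzymes, and the last two get buffer. Give them an hour at 37 degrees. Leave one buffer slide unstained, and stain the rest with one micromolar QUMA-1 plus DAPI. DAPI shows you the nuclei, and its disappearance tells you that the DNase worked.

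Now measure nuclear and cytoplasmic brightness separately, as far as your optics permit. Match the developmental stages, because cooling slows development, and a less mature parasite may simply contain less DNA.

For each enzyme, subtract the digested reading from the stained buffer reading. Divide that by the stained buffer reading minus the unstained reading. You now have a rough sensitive fraction. If signal survives all the enzymes, suspect nonspecific binding or unfinished digestion.

Finally, compare temperatures using only the RNase-sensitive, DNase-resistant component, and call it candidate RNA quadruplex signal. Remember that these cells are fixed, so you still have not measured how much RNA was folded while they were alive.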